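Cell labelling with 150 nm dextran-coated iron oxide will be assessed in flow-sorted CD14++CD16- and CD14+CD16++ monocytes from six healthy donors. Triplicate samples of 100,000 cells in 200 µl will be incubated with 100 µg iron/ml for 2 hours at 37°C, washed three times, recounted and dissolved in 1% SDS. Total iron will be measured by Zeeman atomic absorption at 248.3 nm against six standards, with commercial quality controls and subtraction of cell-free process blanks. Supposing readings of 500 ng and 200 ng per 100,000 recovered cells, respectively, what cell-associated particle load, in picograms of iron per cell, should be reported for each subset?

Dividing by the recovered cells, I get 5 pg and 2 pg of iron per cell, but atomic absorption cannot tell particle iron from the monocytes' own, and cell-free blanks won't remove the latter. How much could that be? I'd roughly estimate a few to a few tens of femtograms in a healthy blood monocyte. Even a generous 0.05 pg is only 1% of the higher reading and 2.5% of the lower. To explain the gap, one subset would need an extra 3 pg of native iron, about the content of thirty red cells, which isn't credible for sorted monocytes.

I also wonder about leftover free particles, since each sample starts with 20 µg of iron. If each wash leaves roughly 5% of the liquid behind, three washes leave only a few nanograms, and the process blanks account for that kind of carryover. Particles stuck to the cell surface properly count as cell-associated, and recounting deals with cells lost in washing.

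I would therefore report 5 pg of iron per cell for CD14++CD16- monocytes and 2 pg per cell for CD14+CD16++ monocytes, a 2.5-fold difference, covering both surface-bound and internalised particles.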